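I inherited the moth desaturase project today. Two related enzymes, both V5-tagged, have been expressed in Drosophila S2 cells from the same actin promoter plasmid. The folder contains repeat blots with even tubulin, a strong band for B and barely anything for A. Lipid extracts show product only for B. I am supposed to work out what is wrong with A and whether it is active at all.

My first thought is that A is unstable, since the plasmid is the same. But that assumes the plasmid treats both coding sequences equally. It could be limiting A far more than B, enough to create the whole difference, and tubulin or further repeats would never tell me. I need another backbone before any work on mechanism. I don't know how common this is, since the evidence is slim and may not carry over to S2 cells.

First, I will compare maps from promoter to start codon and pick an insect vector with a different 5′ untranslated region. Both genes go in, with V5 and the bases around the start codon unchanged. Moving A alone would not distinguish a selective rescue from a generally stronger vector.

Second, I will transfect the four combinations in parallel, from two DNA preparations each, and repeat on separate days. Serial dilutions of lysate will show where both bands can be quantified.

Third, I will divide V5 by tubulin, then calculate R = A/B for each vector. I can compare R across experiments or test the protein-by-vector interaction on log signals.

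Fourth comes the decision. A changed R means relative expression depends on the vector, and an R near one leaves no grounds for calling A a naturally poor expresser. A persistent gap would make an intrinsic cause more believable, and I would then measure mRNA and turnover.

Fifth, I will assay activity at matched protein levels, even if each enzyme needs its own vector. I will subtract the background of control cells and include a catalytically dead mutant that expresses normally. More A might reveal activity, although B could still be the much better enzyme.

For now, my update will name the plasmid and say only that A accumulated less than B from it in S2 cells, which does not establish an intrinsic difference.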